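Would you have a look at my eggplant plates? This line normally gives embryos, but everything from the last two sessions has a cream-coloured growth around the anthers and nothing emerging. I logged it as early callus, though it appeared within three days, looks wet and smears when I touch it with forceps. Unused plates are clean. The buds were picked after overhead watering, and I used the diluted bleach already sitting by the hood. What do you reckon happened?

From your description, that's almost certainly bacterial contamination, or possibly yeast. Callus takes a couple of weeks or more to develop and holds together or crumbles rather than smearing. A little of the growth in water at 400× to 1000× will confirm it, showing tiny bacteria or budding yeast instead of large plant cells.

I'd suspect these sources, in this order, with the first two probably acting together:

1. The bleach had lost strength, as dilutions do on standing. Make it fresh each session from a recently bought bottle, at about 1% sodium hypochlorite with a drop of Tween 20. Give buds 30 seconds in 70% ethanol, ten minutes in bleach with swirling, and three sterile rinses.
2. Overhead watering washed microbes under the calyx, where hairs shelter them from the sterilant. Water at the base, pick dry, closed, undamaged buds, and peel off the calyx without letting it touch the anthers.
3. The rinse water or tools were contaminated. Clean unused plates largely clear the medium, but don't test these. Use freshly autoclaved water and resterilise forceps between buds.

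Autoclave the affected plates unopened, since rescue is rarely worthwhile, and correct the log so they count as contaminated rather than unresponsive.

Next session, make all three changes and keep to one bud per small plate, so that one dirty bud can't spoil the rest. To locate any remaining problem, put a drop of unused rinse water on one LB or nutrient agar plate, touch your sterilised forceps to another, and roll a sterilised bud across a third. Growth from the water or forceps within three days points to handling, while growth from the bud alone means sterilisation is still inadequate.

If clean-surfaced buds still give contaminated anthers, the bacteria may be internal. Switch to healthier donors, or try filter-sterilised cefotaxime at 100 to 200 mg/L as a last resort. Otherwise, leave your medium and heat treatment alone, as they already work for this line.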